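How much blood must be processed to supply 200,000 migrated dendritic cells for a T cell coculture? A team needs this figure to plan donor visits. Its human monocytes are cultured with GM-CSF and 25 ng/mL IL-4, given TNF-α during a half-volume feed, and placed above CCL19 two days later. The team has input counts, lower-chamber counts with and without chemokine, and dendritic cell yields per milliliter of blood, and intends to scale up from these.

Let Y be mature cells obtained per milliliter of blood and m the fraction recovered below the filter. The required volume is 200,000/(Y × m).

Now m = b + s, where b is background movement and s is chemokine-directed movement. The term s depends on CCR7, whose induction by TNF-α is opposed by IL-4. Scaling the existing counts therefore builds an avoidable handicap into every blood draw.

If each exchange retains a fraction f of the liquid, n exchanges leave C = C₀ × fⁿ. Ignoring consumption, one IL-4-free half feed leaves 12.5 ng/mL, and four still leave about 1.6. Because 1 ng/mL already inhibits, f must be tiny, which calls for centrifugation and washing.

Accordingly, pellet all cells, floating ones too, and perform two or three large washes in cytokine-free RPMI. Mature for 48 hours using only 1000 U/mL GM-CSF and 20 ng/mL TNF-α in fresh RPMI with 10% serum.

Then remeasure Y, m and b before calculating, since washing loses cells and IL-4 can inflate background. The gain is thinly documented and donor-dependent, so establish it against matched cells kept in IL-4.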